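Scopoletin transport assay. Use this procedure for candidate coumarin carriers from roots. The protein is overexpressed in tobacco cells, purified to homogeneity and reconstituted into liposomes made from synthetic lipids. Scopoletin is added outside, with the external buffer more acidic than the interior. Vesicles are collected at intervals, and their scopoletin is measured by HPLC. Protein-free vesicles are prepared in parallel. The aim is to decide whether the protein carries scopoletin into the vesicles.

1. Compare the scopoletin content of protein-containing and protein-free vesicles over time, and read faster accumulation as transport inward. The control matters most because scopoletin can enter or bind to lipid unaided. The parent peak is an adequate measure here. It becomes misleading in intact cells that turn much of the substrate into stored glycosides, where free compound can rise even as the total falls. Pure protein in synthetic lipid has no glycosylating enzymes or sugar donor, so no conjugate search or hydrolysis is needed.

2. Match the two preparations for lipid amount, vesicle size, buffers, temperature and substrate concentration. Differences in trapped volume or pH can change accumulation without any help from a carrier.

3. Take several early samples, including one immediately after mixing. The first estimates rapid binding, and the rest give the initial rate before the gradient runs down.

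4. Separate the vesicles rapidly from the external solution, using the same cold wash each time. Carryover inflates the signal, while slow washing lets trapped compound escape.

5. Extract with methanol and quantify against scopoletin standards. Express the result as moles per amount of lipid recovered, so that lost vesicles are not mistaken for lower uptake.

6. Measure scopoletin in the external solution and washes as well. Together with the vesicles, they should account for the amount added. A shortfall calls for a check on adsorption to tubes or filters.

7. Subtract the protein-free rate and repeat with independent reconstitutions. A reproducible positive difference supports protein-mediated entry. Repeat with equal pH on both sides to see whether the gradient drives it.

8. Report the direction relative to the vesicle and the imposed gradient. The protein may insert in either orientation, so its role in a root also depends on its membrane location and the gradients there.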